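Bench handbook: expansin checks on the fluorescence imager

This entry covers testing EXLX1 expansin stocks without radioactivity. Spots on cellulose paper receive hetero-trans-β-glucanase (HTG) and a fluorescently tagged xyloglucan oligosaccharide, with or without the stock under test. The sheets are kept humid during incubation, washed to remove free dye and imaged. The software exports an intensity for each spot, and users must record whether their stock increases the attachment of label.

Select the pH by expansin's effect, starting at 4.5.

1. Spot active expansin and buffer controls in triplicate at pH 4.5, 5.5, 6 and 6.8. Stimulation is usually strongest at 4.5, moderate at 6–6.8 and insignificant at HTG's optimum, 5.5. Evidence is sparse, so verify this with our dye.
2. Include 0.33 mg/ml bovine serum albumin everywhere, because it suppresses nonspecific protein effects while sparing expansin's.
3. Wash all sheets identically, since pH can affect fluorescence.
4. Subtract inactive-HTG blanks and divide expansin intensities by control intensities. Test stocks where this ratio is reproducibly largest and signals clearly exceed background.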